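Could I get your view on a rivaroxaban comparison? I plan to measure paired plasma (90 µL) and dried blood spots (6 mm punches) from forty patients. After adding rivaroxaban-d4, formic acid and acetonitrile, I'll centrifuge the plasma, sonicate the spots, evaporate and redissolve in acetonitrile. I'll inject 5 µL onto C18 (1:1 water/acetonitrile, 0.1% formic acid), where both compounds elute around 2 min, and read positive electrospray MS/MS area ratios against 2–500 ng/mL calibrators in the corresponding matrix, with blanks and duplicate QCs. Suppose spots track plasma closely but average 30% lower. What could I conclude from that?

With a simple extraction and elution at about 2 minutes, my first thought is whether blood components suppress ionisation more than plasma components do. They might, but the d4 standard elutes with the drug and is suppressed almost equally, so the area ratio is preserved. Each sample is also read against calibrators in its own matrix, which absorbs any consistent difference. Suppression is therefore no credible source of a 30% gap.

What about the samples themselves? Rivaroxaban is heavily bound to plasma proteins and is less concentrated in red cells, which occupy roughly 40–45% of blood. Complete exclusion from cells would put whole blood at about 0.55–0.60 of plasma, so modest entry makes 0.70 quite reasonable.

I would conclude that the spots are a good surrogate for plasma over the range sampled, and read lower because blood cells dilute the drug. Multiplying by about 1.4 estimates the plasma concentration, and a Bland–Altman plot of the converted values will show how closely that works for individual patients.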